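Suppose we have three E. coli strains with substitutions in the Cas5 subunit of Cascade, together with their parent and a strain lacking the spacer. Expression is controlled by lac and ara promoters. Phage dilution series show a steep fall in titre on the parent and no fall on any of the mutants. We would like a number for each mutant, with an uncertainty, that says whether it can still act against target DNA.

Transform pre-induced cells with empty, target and escape-mutant plasmids, and compare the colony yields. The reason lies in how each count arises. A plaque can still form when some infections fail, because the successful ones release many progeny. This presumably explains why weak defence can leave titres unchanged, despite a large parental effect. A colony requires plasmid establishment in one cell, so each failure lowers the count.

Write colonies per microgram as E = C × Q × S, where C is competence, Q is plasmid preparation quality and S is the fraction surviving interference. S reflects the complexes present at entry, so induce with 1 mM each of IPTG and arabinose before making cells competent.

Within one batch, C cancels, and S is 1 for empty vector. Thus I = log10(E_empty/E_target) = log10(Q_empty/Q_target) − log10(S). The no-spacer strain supplies the quality term, and subtracting it leaves −log10(S). The escape plasmid should match the empty vector, confirming target recognition.

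Across at least three independent batches, a reproducibly positive value means activity. A confidence interval including zero and excluding 0.5, a provisional margin, means undetectable activity. Experimental support is narrow, so check the sensitivity with a known weak variant.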